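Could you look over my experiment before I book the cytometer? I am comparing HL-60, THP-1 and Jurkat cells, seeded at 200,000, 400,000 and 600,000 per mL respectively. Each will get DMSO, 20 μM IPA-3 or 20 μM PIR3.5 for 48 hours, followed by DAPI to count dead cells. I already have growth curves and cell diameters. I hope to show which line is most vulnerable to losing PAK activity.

Start by finding out where PIR3.5 works as a negative control. Titrate both compounds at 5, 10 and 20 μM against DMSO for 48 hours in all three lines. Expect the top PIR3.5 dose to kill most HL-60 cells while IPA-3 kills roughly a third, although the evidence is narrow and your titration should decide. A harmless isomer argues against shared redox toxicity. A lethal one should be reported, but it cannot be subtracted and does not show that IPA-3 acts off-target.

Next, use a single seeding density, since sparse cultures can accumulate more drug per cell. Lines differ too, so record unstained cells after one hour with 405 nm excitation and 450 nm emission. Subtract untreated from treated mean fluorescence and divide by diameter cubed to estimate relative exposure. Replace DAPI with propidium iodide, because IPA-3 fluoresces in DAPI's channel.

Confirm inhibition at two hours by blotting phospho-PAK2 Ser141 and phospho-cofilin Ser3 against their totals. Call a line PAK-dependent only when an unrelated inhibitor or genetic depletion lowers phospho-PAK comparably and also kills.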